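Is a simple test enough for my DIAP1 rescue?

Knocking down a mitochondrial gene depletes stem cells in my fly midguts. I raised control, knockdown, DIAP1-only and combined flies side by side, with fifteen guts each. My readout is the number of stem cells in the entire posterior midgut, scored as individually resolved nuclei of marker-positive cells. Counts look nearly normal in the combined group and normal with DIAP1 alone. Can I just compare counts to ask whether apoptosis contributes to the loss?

Best answer: A rushed reading of a DIAP1 rescue goes wrong when it treats leftover enlargement or irregularity as proof of an apoptosis-independent defect. DIAP1 can make these cells bigger on its own, and bigger cells are generally more convoluted. That matters when you measure outlines, or use fluorescent area as a stand-in for abundance.

You counted individual nuclei throughout an anatomical region, though. A stem cell counts once however large it gets, so go ahead with the ordinary comparison. Filtering by size would only discard cells that belong in your total.

Plot one count per gut. Use Mann–Whitney tests to compare knockdown with control, which establishes the loss, and the combined group with knockdown, which tests rescue. Show DIAP1 alone beside the control so readers can see whether it raises numbers by itself, and give the differences with confidence intervals.

If the recovery holds up, it supports a contribution from apoptosis to the stem cell loss. Keep the claim to cell number, since that is what you measured.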